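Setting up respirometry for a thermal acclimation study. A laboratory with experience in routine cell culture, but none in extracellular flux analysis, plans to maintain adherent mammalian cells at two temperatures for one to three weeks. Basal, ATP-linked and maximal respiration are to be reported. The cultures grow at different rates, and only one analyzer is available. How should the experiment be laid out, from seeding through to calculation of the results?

Acclimate the cells in flasks, then seed both groups onto the same assay plates and measure them at each of the two temperatures, giving four conditions. The analyzer holds one temperature per run, so use a separate plate for each, first checking that the instrument can hold the lower one. Both runs matter because, in cool-adapted white adipocytes, a 37°C assay can show the rise in basal respiration yet hide a gain in the maximum. Whether other cells do this is uncertain, so check yours before settling on one assay temperature.

Begin with a pilot for each group, testing about 5,000 to 40,000 cells per well in a 96-well plate and 0.25 to 2 µM FCCP at each assay temperature. Choose an even, 70 to 90% confluent monolayer and the lowest dose giving the peak response. Then set up at least three independent acclimations, sampling at one, two and three weeks. Split by confluence and record population doublings.

A shared plate exposes one group to the wrong temperature during attachment, so keep this to about four to six hours, using a coating if needed. If the cells need overnight attachment, seed separate plates at their own temperatures, adjust seeding for growth, and run them consecutively at each assay temperature, alternating the order between repeats. Use six or more wells per group and four cell-free background wells. Hydrate the cartridges overnight without CO2.

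On the day, change to bicarbonate-free assay medium at pH 7.4 with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine, and incubate for 60 to 90 minutes without CO2 at the assay temperature. Take three readings at baseline and after each of oligomycin (1.5 µM), FCCP and rotenone/antimycin (0.5 µM each). These are final concentrations, so load the ports at about tenfold. Afterwards, count stained nuclei for normalization, since temperature can alter protein per cell.

Basal respiration is the last baseline reading minus the rotenone/antimycin rate. ATP-linked respiration is that baseline reading minus the lowest oligomycin rate, and maximal respiration is the highest FCCP rate minus the rotenone/antimycin rate. Express each per 1,000 cells, average the wells, and use independent acclimations as the replicates when testing temperature and duration. Compare groups within each assay temperature, and test the interaction between culture and assay temperature for each parameter. If basal respiration approaches the maximum in warmed cells, suspect masking before concluding that acclimation reduced their reserve.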